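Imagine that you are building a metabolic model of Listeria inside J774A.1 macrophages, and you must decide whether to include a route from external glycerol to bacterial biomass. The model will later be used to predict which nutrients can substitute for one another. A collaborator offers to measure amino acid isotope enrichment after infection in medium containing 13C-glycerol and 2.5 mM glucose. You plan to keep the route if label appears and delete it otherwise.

Follow that rule and you will delete a route that exists. In that medium, no label turns up in the amino acids of either the macrophage or the bacterium. Yet without glucose, bacterial alanine reaches roughly 10% 13C excess, well above the host's. Every prediction that relied on glycerol being unusable would inherit your mistake.

So ask your collaborator for different data. The macrophages should grow with glucose for three days and go into glucose-free RPMI with 20 mM [U-13C3]glycerol just ahead of infection. Glucose stays out until the harvest at six hours, when host and bacterial protein are analysed separately. Ask for viability measurements too, since these cells suffer without glucose and nobody has established six hours as safe.

Now, what may the model take from this? The enrichment demonstrates a capacity. Withdrawal may increase reliance on glycerol, so the value cannot set the flux in fed cells. Nor would a blank in fed cells exclude use of unlabelled glycerol made by the host. Keep the route, and annotate its evidence as coming from glucose-deprived cells.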